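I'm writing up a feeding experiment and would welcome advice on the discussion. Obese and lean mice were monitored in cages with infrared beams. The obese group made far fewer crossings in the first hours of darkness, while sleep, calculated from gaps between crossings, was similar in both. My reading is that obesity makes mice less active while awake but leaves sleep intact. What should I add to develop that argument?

Both of your outcomes come from the same beams, so you have no independent record of when the mice were awake. Fewer early-night crossings with apparently unchanged sleep is also just what appears when gap scoring misses real extra sleep. EEG generally puts that excess at one to two hours a day in obese mice, and gap lengths of 20, 30, 40 and 50 seconds all fail to reproduce the EEG picture.

First, remove the claims about intact sleep and activity while awake, since both depend on that scoring.

Second, keep the locomotor finding. Show counts per animal for light, dark and successive two-hour intervals, and explain that they cannot settle whether sleep differs. Diet can alter sleep without a corresponding shift in activity.

Third, if the paper needs sleep, collect EEG/EMG from both groups while verifying normal weight gain.

This failure is documented only in male C57BL/6J mice, and its cause is uncertain. To check your animals, record beams and EEG together and compare the groups' mean beam-minus-EEG sleep in each phase.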